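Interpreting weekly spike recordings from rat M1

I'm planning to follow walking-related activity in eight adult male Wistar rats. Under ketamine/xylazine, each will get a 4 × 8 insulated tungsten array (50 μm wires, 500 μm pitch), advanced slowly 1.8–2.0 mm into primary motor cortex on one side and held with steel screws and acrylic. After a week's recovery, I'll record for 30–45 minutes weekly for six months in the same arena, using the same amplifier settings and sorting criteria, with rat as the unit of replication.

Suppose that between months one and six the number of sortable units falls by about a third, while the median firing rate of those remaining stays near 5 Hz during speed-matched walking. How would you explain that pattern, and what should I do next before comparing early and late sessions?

The likeliest explanation is a gradual loss of recording yield, with broadly stable walking-related firing among the neurons you can still isolate. Next, plot unit count, spike amplitude, noise and, if available, impedance by channel and week. Then compare early and late sessions at matched isolation quality and walking speed, keeping rat as the replicate, and repeat the comparison using only channels that stayed usable.

Losing a third of the units over this period is unsurprising for tungsten microwires. Glial encapsulation, local neuronal loss, corrosion and insulation wear all push spikes below a fixed sorting threshold, without necessarily changing how the remaining cells fire.

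Might the wires kill enough inhibitory neurons to distort the circuit? That would require extensive or strongly selective loss. Wires of 50 μm at 500 μm pitch occupy under 1% of the implanted area, and damage is concentrated in a narrow sleeve around each, affecting excitatory cells as well. Substantial disinhibition would also tend to raise firing rates, whereas your median is unchanged. It is therefore a poor explanation for this pattern and no reason to alter the design.

Treat the sessions as repeated population samples, since a unit on the same wire months later need not be the same neuron. On that basis, the early versus late comparison can go ahead.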